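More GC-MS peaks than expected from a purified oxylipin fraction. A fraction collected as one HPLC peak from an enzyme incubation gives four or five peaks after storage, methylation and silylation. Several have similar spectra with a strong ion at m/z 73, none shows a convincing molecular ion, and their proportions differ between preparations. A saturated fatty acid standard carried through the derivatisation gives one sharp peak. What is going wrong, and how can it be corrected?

The fraction most likely contains a fatty acid hydroperoxide, which decomposes during storage, derivatisation and hot injection into variable mixtures of hydroxy, keto, epoxy alcohol and cleavage products. The m/z 73 ion only indicates silylation, and weak molecular ions are normal. The saturated standard tests neither oxylipin stability nor hydroxyl silylation.

Split a fresh fraction and immediately reduce half with a small excess of triphenylphosphine for 20 to 30 minutes. Methylate both halves with trimethylsilyldiazomethane in methanol/toluene, using a fume hood because it is highly toxic by inhalation. Dry thoroughly, silylate with BSTFA and pyridine for 30 minutes at room temperature, and inject that day. One dominant peak in the reduced half supports the diagnosis. Use the M−15 and M−90 ions for mass, and cleavage ions for hydroxyl position.

If several peaks remain, suspect incomplete silylation and try fresh reagent at 60 °C, with methyl ricinoleate as a control. Avoid acidic methylation, which damages epoxides and allylic alcohols. Ketols can also give multiple derivatives, so methoximate these first, expecting a syn/anti pair. Peaks with reproducible proportions suggest co-eluting isomers, best separated by normal-phase HPLC.

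Store future fractions in ethanol under argon at −80 °C, preferably already reduced. If the fresh fraction shows triene bands near 260, 270 and 280 nm, compare an aliquot kept in dry acetonitrile, since it might contain an epoxytriene that alcohols slowly open to a pair of adducts.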